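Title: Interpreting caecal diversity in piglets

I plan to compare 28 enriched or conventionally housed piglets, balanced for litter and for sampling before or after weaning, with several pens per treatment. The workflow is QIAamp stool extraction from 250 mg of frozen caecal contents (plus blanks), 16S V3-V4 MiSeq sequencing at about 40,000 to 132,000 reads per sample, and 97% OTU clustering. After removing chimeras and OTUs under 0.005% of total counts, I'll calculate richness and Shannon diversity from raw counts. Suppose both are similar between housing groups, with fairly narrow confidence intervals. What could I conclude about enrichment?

With raw counts and a roughly threefold range in depth, it is reasonable to ask whether richness simply tracks read number. Your abundance filter largely prevents that. An OTU at the 0.005% cutoff would yield about two reads in your shallowest sample and six or seven in your deepest, giving detection probabilities of roughly 86% and nearly 100%. At 0.02%, it would almost never be missed in either. Depth therefore affects only a fringe of retained OTUs, and Shannon diversity gives those little weight. To conceal a substantial housing effect, these small losses would have to fall mainly on one group and cancel the effect almost exactly, which is implausible.

Your design also balances litter and weaning stage, and the replicate pens let you calculate intervals with pen accounted for.

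You can conclude that enrichment had little or no effect on caecal richness, among the retained OTUs, or on Shannon diversity at these ages. Report the differences with their confidence intervals, which show how large an effect remains plausible.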